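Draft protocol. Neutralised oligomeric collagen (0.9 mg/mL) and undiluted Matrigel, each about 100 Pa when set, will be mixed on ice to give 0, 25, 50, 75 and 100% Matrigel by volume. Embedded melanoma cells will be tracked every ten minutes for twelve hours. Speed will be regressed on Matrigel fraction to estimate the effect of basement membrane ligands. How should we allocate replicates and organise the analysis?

Comments. The regression treats a mixing ratio as a single variable. Wherever two load-bearing meshes are traded against each other, however, both become more dilute in the mixtures, and their stiffness falls out of proportion to the dilution.

Here collagen drops to 0.45 and then 0.23 mg/mL while Matrigel is still below full strength. The fitted slope would assign to ligands whatever a softer, more fragmented matrix does to migration, and further replicates would only make that error more precise.

Plan for a storage modulus that is preserved near 25% Matrigel but lower than either pure gel at 50–75%, probably because dilution and broken fibril connections exceed any reinforcement. The pattern rests on little evidence, so spend your first replicates on the matrix:

1. Polymerise at least three samples of each composition on the rheometer, using one lot, for 30 minutes at 37 °C.
2. Compare moduli at 1 Hz and 1% strain.
3. Report speeds from softened blends separately, as confounded.
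4. For the ligand regression, fix final collagen using a stronger stock, and measure those blends too before treating them as matched.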